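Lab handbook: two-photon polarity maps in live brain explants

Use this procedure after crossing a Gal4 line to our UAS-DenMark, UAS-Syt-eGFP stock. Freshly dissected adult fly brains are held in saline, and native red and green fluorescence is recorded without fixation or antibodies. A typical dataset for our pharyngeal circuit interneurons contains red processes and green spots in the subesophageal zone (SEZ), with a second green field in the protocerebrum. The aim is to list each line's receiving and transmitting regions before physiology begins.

Most people would first threshold the green channel against nearby dark tissue and call every bright spot an output site. That can make an SEZ dendrite look mixed, because this reporter may express there independently of Gal4. Unwanted GFP would fluoresce in living tissue too, so working without antibodies is no safeguard.

1. Cross the same stock to flies with no Gal4, and image their progeny in the same sessions at matching wavelength, power, gain and depth. This step matters most because it shows what the reporter contributes alone. Extra experimental brains or sparser drivers would carry that contribution with them.
2. Review unrelated lines crossed to this stock. Different neurons are unlikely to share an identical SEZ pattern, so recurrence suggests background.
3. Map the cells separately with a membrane marker, preferably as single-cell clones. Compare spots with branches in individual planes, because projections can overlay unrelated fibers.
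4. Accept only spots that follow branches and are missing from, or clearly brighter than, the matching control location. Derive the cutoff from variation among control brains, and treat other target regions likewise. This preserves real SEZ terminals that blanket exclusion would lose.
5. Retest uncertain spots with tagged Bruchpilot-short. Give it a driverless control too, since another transgene can have its own background.
6. While controls are pending, record only suggested SEZ input and protocerebral output. Note the SEZ spots and the reason for leaving them uninterpreted, so nobody plans recordings around an unproven site.
7. If controls reproduce the pattern, identify it as background in the legend. Keep local output open, because background can conceal terminals.

Support for this artifact is limited to one laboratory's qualitative staining observations, and its cause and brightness are unknown. Step 1 tests whether it matters for our stock and microscope. If the control SEZ is blank, interpret the region normally.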